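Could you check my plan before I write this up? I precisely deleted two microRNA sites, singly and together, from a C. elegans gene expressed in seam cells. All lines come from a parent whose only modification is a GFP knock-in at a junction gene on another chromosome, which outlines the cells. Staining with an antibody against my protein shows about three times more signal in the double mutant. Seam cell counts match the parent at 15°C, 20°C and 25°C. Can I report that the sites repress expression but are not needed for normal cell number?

Yes, you can report that for the conditions you tested. A normal phenotype after derepression can mislead when the overexpressed protein is itself a fusion, because a tag may weaken it enough to hide the effect of the excess. That situation calls for repeating the edits in untagged animals. Your GFP is on a different protein, so the one you derepressed is native and your existing lines answer the question.

Finish the analysis as usual.

1. Match animals for stage, and stain and image the genotypes together.
2. Calculate fold derepression as background-subtracted mutant signal divided by background-subtracted parental signal in the same cell type.
3. Count seam cells blind to genotype, and report the difference from the parent with a confidence interval. The parent is the right control because it carries the same marker.

State that the sites limit protein abundance and that losing them does not detectably change seam cell number. If you later want to call them dispensable more broadly, first remove a parallel repressor and compare the combination with that repressor mutant alone.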